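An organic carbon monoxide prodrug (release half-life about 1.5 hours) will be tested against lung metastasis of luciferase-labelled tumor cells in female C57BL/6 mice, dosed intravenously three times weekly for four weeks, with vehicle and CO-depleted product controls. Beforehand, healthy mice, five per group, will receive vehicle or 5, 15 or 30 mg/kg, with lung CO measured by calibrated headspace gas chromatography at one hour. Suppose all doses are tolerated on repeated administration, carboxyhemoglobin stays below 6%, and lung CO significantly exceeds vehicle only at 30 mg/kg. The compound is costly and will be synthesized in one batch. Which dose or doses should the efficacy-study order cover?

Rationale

The choice depends on whether an undetectable rise in lung CO marks an inactive dose. Assuming a molecular weight near 500 and one CO per molecule, 30 mg/kg supplies about 1.2 micromoles to a 20 g mouse, against roughly 13 micromoles of hemoglobin heme. Only 37% is released by one hour, and mice exhale CO within tens of minutes. The expected carboxyhemoglobin increment is therefore around two percentage points at the top dose, one at 15 mg/kg and a third of a point at 5 mg/kg.

Lung headspace measurements include endogenous CO and CO bound in residual blood. With five animals per group, the two smaller increments could readily disappear into that variation, however well the instrument is calibrated. The reported pattern is thus what proportional delivery at all three doses could produce. Its significance threshold reflects assay precision, and nothing stated links it to the exposure needed to inhibit metastasis. The relevant targets may also include circulating tumor cells and immune cells, which encounter prodrug outside the lung.

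A different sampling time is unlikely to settle the matter, because one hour should lie near the broad peak created by slow release and faster exhalation. Toxicity does not narrow the range either, since repeated dosing was tolerated and carboxyhemoglobin remained below 6%. The top dose deserves inclusion, but CO signaling need not improve steadily with dose, so it cannot stand in for the others.

Cost remains. Twelve injections in ten mice per arm require about 72 mg at 30 mg/kg, with a similar amount for conversion to the matched depleted control. Both lower arms together add only 48 mg, about a third more and probably far cheaper than a second synthesis.

The order should cover 5, 15 and 30 mg/kg plus the top-dose depleted control, about 240 mg on these assumptions including handling losses. Which dose will work is unknown, but confidence is high that the pilot cannot exclude the lower two.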